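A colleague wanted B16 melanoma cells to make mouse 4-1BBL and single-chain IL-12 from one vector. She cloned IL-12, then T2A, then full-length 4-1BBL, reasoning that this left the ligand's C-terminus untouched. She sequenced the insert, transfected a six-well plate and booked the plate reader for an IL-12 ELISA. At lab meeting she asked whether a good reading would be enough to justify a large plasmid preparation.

It would not, because this arrangement can secrete plenty of IL-12 while leaving almost no cells with surface 4-1BBL. For this type II ligand, following the secreted protein costs far more than carrying the T2A remnant outside the cell. She should rebuild with 4-1BBL first, retaining its signal anchor, adding no signal peptide and deleting its stop codon. T2A comes next, followed by IL-12 with only the p40 signal peptide. Before scaling up, she should stain intact cells for flow cytometry at about 48 hours, alongside her ELISA.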